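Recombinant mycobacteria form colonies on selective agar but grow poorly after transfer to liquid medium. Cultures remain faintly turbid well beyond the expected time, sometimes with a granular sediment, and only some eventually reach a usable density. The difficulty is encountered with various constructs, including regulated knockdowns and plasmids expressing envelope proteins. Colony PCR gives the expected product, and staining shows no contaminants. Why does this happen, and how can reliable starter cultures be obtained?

Usually the inoculum is too small and clumped, and mycobacteria start poorly at low density.

1. Disperse a fresh colony with glass beads into 1 to 2 mL of 7H9 with 10% ADC or OADC and 0.05% Tween 80 or tyloxapol. Albumin binds inhibitory fatty acids, and plastic tubes avoid detergent residues.
2. Agitate gently, then expand only five- to tenfold at OD600 0.5 to 0.8.
3. Run empty-vector and antibiotic-free controls. Growth only without antibiotic suggests wrong or excessive selection, or false transformants, since residual DNA can give positive PCRs. Check the drug and restreak.
4. If only the empty vector thrives, suspect toxicity or leaky knockdown, and use weaker or tighter expression.

For stubborn clones, inoculate heavily from a patch on selective agar. Freeze early aliquots, and distrust very late growers, which may carry suppressors.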